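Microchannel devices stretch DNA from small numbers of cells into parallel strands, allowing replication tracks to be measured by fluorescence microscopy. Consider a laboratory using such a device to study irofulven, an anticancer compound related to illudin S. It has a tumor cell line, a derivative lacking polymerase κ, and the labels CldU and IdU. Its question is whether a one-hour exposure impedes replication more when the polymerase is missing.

Ordinarily, the second label follows treatment immediately to keep tracks together. With drugs requiring activation, this can miss slowing that emerges hours after washout. Allowing for that lag matters more than continuity.

Give CldU for 30 minutes before exposure, wait about three hours in fresh medium after drug removal, and then give IdU for 30 minutes. Measure the colors independently and compare the ratio of their medians, IdU over CldU, with equally delayed vehicle controls. Because this interval is borrowed from limited experience with illudin S, test zero, one and three hours, and select the shortest that clearly separates the lines.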